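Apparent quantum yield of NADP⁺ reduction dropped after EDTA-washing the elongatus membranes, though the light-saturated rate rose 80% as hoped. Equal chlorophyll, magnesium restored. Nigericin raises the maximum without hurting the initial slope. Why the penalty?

Most likely the wash removed phycobilisomes along with the coupling factor. They detach readily in low-salt EDTA, and restoring magnesium won't bring them back. Because they contain no chlorophyll, your matched samples now absorb fewer photons, particularly into PSII. That lowers the initial slope, while saturating light compensates for the smaller antenna and reveals the gain from uncoupling. Nigericin uncouples with the antenna still in place.

The quickest check is to look for blue colour in the wash supernatant, then compare spectra of washed and unwashed membranes normalised at the red chlorophyll peak. Expect less absorbance at 620 to 650 nm. To confirm that this explains the penalty, measure initial slopes under roughly 620 and 440 nm light, with nigericin in both preparations.

- If the penalty is large at 620 nm and mostly disappears at 440 nm, antenna loss is responsible. Use chlorophyll-absorbed light for comparisons and report yield per absorbed photon. Some difference may survive that correction because excitation is now biased further towards PSI.
- If it is similar at both wavelengths, suspect that some PSII centres have lost calcium or extrinsic proteins, which can be hidden at saturation when a downstream step limits the rate. Try 5 to 10 mM CaCl₂ in a phosphate-free buffer, and compare light-saturated oxygen evolution using 0.5 mM DCBQ plus 1 mM ferricyanide. If it stays low, shorten the wash or lower the EDTA.

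If you only need uncoupled membranes, skip EDTA and use your working nigericin concentration with potassium present. If F1 must be removed, strip thoroughly, then add back phycobilisomes purified on a sucrose gradient in 0.8 M potassium phosphate, pH 7.0. Per mL of buffer containing 10 mM MgCl₂, mix membranes (5 µg chlorophyll) with phycobilisomes (about 18 µg phycocyanin and 9 µg allophycocyanin). Leave for 20 minutes in darkness at room temperature, then pellet. Rebinding may differ in elongatus, so raise the dose until the initial slope stops improving, comparing with reconstituted, unwashed membranes plus nigericin.

Alternatively, try the mildest effective wash with 0.5 to 1 M glycine betaine, checking removal by blot, since conditions that retain the antenna may also retain F1. Otherwise, work at saturation, rechecking the light curve because stripped membranes will probably need more light to get there.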